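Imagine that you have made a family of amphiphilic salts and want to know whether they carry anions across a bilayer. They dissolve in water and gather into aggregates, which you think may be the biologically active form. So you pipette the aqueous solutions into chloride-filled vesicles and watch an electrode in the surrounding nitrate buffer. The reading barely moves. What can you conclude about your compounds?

You can conclude only that they did little at that dose, delivered that way. With self-associating molecules, the solvent in the stock vial can decide whether you see transport at all. Before you call them inactive, try them from DMSO, and next time start there.

Dissolve each at 5 mM in neat DMSO and add it directly while stirring. Begin with one molecule per ten lipids, which means 100 µL for 5 mL of 1 mM lipid. Then work upward, since modest transporters need generous doses. Use larger aliquots, because a stronger stock may aggregate differently, and let leakage in equal-volume DMSO blanks tell you when to stop.

Now, please don't leave thinking that aqueous stocks always fail. In a pH-gradient assay, some of these same molecules are about as potent from 95:5 water/ethanol as from DMSO. We don't know why the outcomes differ, and labs don't all see the same thing. Test the three solvents yourself, holding assay, dose and vesicle batch constant and subtracting the blanks. Whenever you quote a potency, tell your reader the stock's solvent and concentration.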